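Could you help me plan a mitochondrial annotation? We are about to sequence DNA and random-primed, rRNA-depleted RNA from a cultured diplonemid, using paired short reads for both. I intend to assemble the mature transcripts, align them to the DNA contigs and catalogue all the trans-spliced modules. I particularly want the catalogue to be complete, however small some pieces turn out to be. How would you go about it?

Start with your ordinary alignment, and accept any transcript that is fully covered apart from appended uridines and its poly(A) tail. For the rest, the most useful thing you can do is examine the DNA beside the neighbouring modules before naming anything new.

Dense A-to-I and C-to-U editing often lies near diplonemid junctions, and your aligner will count it against the match. In Hemistasia phaeocysticola cox1, some seemingly separate mini-modules fit adjacent flanks when those changes are allowed. The best current guess is that they are edited ends of ordinary modules. Not every gap fits even there, so take yours one at a time.

1. Extract the DNA following the upstream module and preceding the downstream one, both in the transcript's direction.
2. Extend each alignment into that DNA. Give no penalty for a genomic A read as G, a genomic C read as T, or a known DNA variant. Leave space for up to about 50 Ts added to the upstream module.
3. Shuffle each flank many times and repeat exactly the same scoring, to see how well meaningless sequence does.
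4. If an actual flank is clearly ahead, try extending that module first. Go back to the DNA reads to rule out variants before you log editing sites.
5. If neither is ahead, keep the stretch unassigned and search all contigs and unassembled DNA reads with the same scoring. For a long stretch, consider a chromosome that you have not sampled.
6. If the stretch is only several bases long, alignment cannot decide, and a bad merger would both lose a module and invent edits. Look among the neighbours' unspliced precursors for the edited stretch between module body and untrimmed flank. Finding it favours extension. Not finding it leaves the matter open, as editing might happen after trimming.

Add a leftover stretch to the catalogue as its own module once it has both a unique genomic location and its own precursor.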